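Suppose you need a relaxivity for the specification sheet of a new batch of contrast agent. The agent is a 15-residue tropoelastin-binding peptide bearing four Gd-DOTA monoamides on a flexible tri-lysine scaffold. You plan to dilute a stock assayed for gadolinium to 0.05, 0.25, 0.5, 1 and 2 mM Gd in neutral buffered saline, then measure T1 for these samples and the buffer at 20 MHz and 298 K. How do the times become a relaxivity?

Relaxation rates add, so each tube's rate is the buffer's rate plus a contribution from gadolinium. With T1 in seconds and c in mM Gd, this gives

1/T1(c) = 1/T1(buffer) + r1(c) × c.

The derivative with respect to concentration is r1 + c × dr1/dc. A fitted slope therefore represents the relaxivity across the series only when the second term vanishes.

That condition fails for the version of this peptide with one chelate. Its r1 roughly doubles from 20 µM to 2 mM, most likely through self-association, and one slope overstates its dilute value. For that probe, you would solve the first equation separately for each tube.

Your agent, however, carries four chelates, and its r1 per Gd is steady in this buffer at this field and temperature. The second term drops out, leaving a straight line whose intercept is the buffer rate and whose slope is r1. Fit 1/T1 against mM Gd in the ordinary way, and enter that slope on the sheet with its uncertainty and measurement conditions.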